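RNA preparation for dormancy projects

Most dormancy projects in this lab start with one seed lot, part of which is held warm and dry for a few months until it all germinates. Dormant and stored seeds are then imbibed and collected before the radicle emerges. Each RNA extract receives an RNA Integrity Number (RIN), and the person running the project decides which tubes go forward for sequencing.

1. Predict about two RIN units less for stored seeds, because full germination does not guarantee intact RNA and early imbibition does not close the gap.
2. Test both groups in one pilot batch, since that figure comes from red rice and may not transfer.
3. Negotiate a threshold near 6 and one suitable library method. The customary 7 could eliminate a whole treatment.
4. Troubleshoot if dormant controls drop, replicates scatter or scores fall well below 6. Otherwise, storage is the likely cause.
5. Avoid automatically adjusting expression for RIN, because it tracks dormancy and you could subtract real biology.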